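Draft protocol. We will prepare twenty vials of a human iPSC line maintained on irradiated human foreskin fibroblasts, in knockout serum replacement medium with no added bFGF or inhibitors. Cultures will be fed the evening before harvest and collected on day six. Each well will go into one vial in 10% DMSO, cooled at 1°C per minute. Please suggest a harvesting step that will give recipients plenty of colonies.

Comments. The missing step fixes how many separate starting units each vial holds. Convention favours whichever unit survives best, but a much larger number of poorer survivors can produce more growth, and the balance depends on what they land on. Writing in "collagenase clumps" by habit might therefore shortchange your recipients.

On inactivated human mesenchymal feeders without added bFGF, Accutase single cells outyield collagenase clumps after thawing, with no ROCK inhibitor. This probably reflects their number and more uniform exposure to cryoprotectant. Adding bFGF reduces recovery there. Foreskin fibroblasts are similar feeders, but may behave differently, so let a pilot decide.

1. Rinse one well with PBS and add 1 ml of Accutase at 37°C until colonies disperse, starting with about nine minutes.
2. Pipette gently, add 4 ml of medium, strain, count, and spin for five minutes at 200 × g.
3. Freeze this alongside a matched well of collagenase clumps.
4. Thaw each into triplicate wells of fresh feeders without bFGF, recording the fraction of the vial seeded per well.
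5. At about day 12, count undifferentiated, alkaline phosphatase-positive colonies and divide the mean by that fraction.
6. Check pluripotency markers and karyotype, since dissociation can select abnormal clones, and adopt the higher-yielding harvest if it passes.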